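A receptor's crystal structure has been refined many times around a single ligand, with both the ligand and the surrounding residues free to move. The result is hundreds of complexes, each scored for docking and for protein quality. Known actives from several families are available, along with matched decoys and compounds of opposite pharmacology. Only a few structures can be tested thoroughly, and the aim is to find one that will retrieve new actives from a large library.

Benchmark one model from every distinct contact pattern against the crystal, regardless of how native its pose looks. The reasoning runs as follows.

1. Refinement produces a pose and a pocket fitted to it, but screening inherits only the pocket. A reversed pose or broken canonical contact may leave room for other families, while a native pose may specialize the site for its own. Pose accuracy therefore cannot reliably rank pockets.

2. Models must still be plausible. Add normalized docking and protein-quality scores with equal weights and keep about 25. These scores also ignore other actives, so they provide only a shortlist.

3. Different contacts suggest differently shaped pockets. Give each complex and the crystal a fingerprint with per-residue bits for hydrophobic, aromatic, ionic, and strong and weak hydrogen-bond interactions, separating charge signs and donors from acceptors.

4. Testing near-duplicates buys less information. Cluster hierarchically on d = 1 − (shared bits / bits set in either), moving the cutoff from 0.6 until a handful of clusters remain. Take each cluster's best scorer. A singleton must stay, because nothing else represents its pattern. Test small clusters completely if affordable.

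5. Diversity identifies no winner, so dock all three compound sets into the representatives and crystal, using the best of three runs. Without enough actives, the choice remains unresolved.

6. Early hits matter most, so plot true-positive rate against x = √(false-positive rate). Random ranking gives x², with area 1/3, and perfect ranking gives area 1. Area A thus rescales to 100 × (A − 1/3)/(2/3). Calculate this against decoys and opposite-pharmacology compounds separately.

7. One abundant family can drive that number. At 1%, 5% and 10% of the library, divide each family's recovered fraction by the fraction selected. Choose for the chemistry wanted, even if that means the crystal.

This argument makes unusual poses worth testing without establishing that they are correct or usually superior. Practical evidence is confined to a few class A GPCRs and one docking program, so validate on actives excluded from selection.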